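An hour in 72% sulfuric acid prepares most cellulose powders for sugar analysis. Some coarse grades, though, stay partly undissolved, probably because acid creeps slowly into their packed particles. Their glucose reads low, however well a fine powder performs alongside. A treatment proven on open material can fall short in compact material.

Now consider an embryologist's budget.

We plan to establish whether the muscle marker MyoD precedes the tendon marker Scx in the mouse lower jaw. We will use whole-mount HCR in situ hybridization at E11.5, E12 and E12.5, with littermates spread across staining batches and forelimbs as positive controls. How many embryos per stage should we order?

Before counting, notice that a reagent must soak into something dense, while its control sits elsewhere. Any failure to enter will repeat in every replicate. The probe is our acid, the jaw our coarse powder, and the limb our fine one. Whole mounts miss early jaw Scx, probably through poor access, so more embryos would only make a false lag look convincing. Neither a bright limb nor extra probe validates that negative.

Budget for fresh-frozen sections instead. Freeze heads unfixed, cut serial 12–20 µm sections through the jaw, and fix on the slide for about 15 minutes before probing both genes. Allow several embryos per stage, with adjacent no-probe sections. Expect both transcripts at E11.5, which leaves their order unresolved, and reserve younger litters so that you can work backward to a negative stage.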